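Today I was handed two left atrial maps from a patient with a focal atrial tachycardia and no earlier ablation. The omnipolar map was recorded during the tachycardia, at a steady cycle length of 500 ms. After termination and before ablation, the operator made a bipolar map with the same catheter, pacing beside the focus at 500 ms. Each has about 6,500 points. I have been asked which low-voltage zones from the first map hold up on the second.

The usual approach is to overlay the paced map and count the zones that persist, and its weakness is that it can confuse a change of rate with a false reading. That happens when the original map comes from atrial fibrillation and the reference is slow. Tissue that loses voltage during rapid activation recovers, and its zone disappears. In that situation I would want references at both 600 and 250 ms.

This tachycardia ran at 500 ms, though, and the pacing was also at 500 ms. The muscle had the same time to recover between beats on both maps, so slowing cannot explain a missing zone. I can use the ordinary comparison with the data I have.

First, I will check the recordings, keeping stable tachycardia beats and paced beats with 1:1 capture. I will remove ectopic beats and points with poor contact, and confirm that the filter settings match.

Second, I will align the surfaces and pair points within 3 mm of each other along the wall. The totals are similar, but I still need to check local coverage. A zone without enough paired points will be listed as unassessable.

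Third, I will outline areas below 0.5 mV on each map and note any portions below 0.2 mV.

Fourth, I will choose an overlap rule before looking at the matches. I will call a zone reproduced if at least half its area is also low during pacing, then divide the reproduced count by all assessable tachycardia zones.

Fifth, I will repeat the count with looser and stricter overlap rules and summarise the paired voltage differences. Where the maps disagree, I will inspect contact and bipole orientation.

My report will list each zone as reproduced, not reproduced or unassessable. I will add that agreement between the maps does not prove fibrosis or show that ablating a zone would help.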